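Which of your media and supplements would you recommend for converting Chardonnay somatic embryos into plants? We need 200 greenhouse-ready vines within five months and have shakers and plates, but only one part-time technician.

I would use half-strength MS with vitamins, 20 to 30 g/L sucrose and 7 to 8 g/L plant culture agar at pH 5.8, with activated charcoal, BAP, GA3 and IBA as your supplements. Convert on plates, because 200 vines is manageable part-time and shaken liquid risks glassy plants. Five months is feasible if you already have embryos approaching the cotyledon stage.

Start with about 800 white, well-formed embryos, at 15 to 20 per plate. Conversion varies by line, but planning on 40% conversion and 75% survival gives 240 vines. If they are still small or translucent, first mature them for three to four weeks on hormone-free medium with 2.5 g/L charcoal.

Germinate at 25°C with a 16-hour day on the base medium plus about 0.2 mg/L BAP. Leave charcoal out here, since it binds hormones. Grape embryos are often dormant, and you have little time for a second attempt, so split the batch at the outset. Put a third straight on this medium, give a third an additional 0.5 to 1 mg/L filter-sterilised GA3, and chill the rest at 4°C for two to four weeks before germinating. Move stalled embryos to whichever treatment works best, judging by true leaves, since many make only a root.

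After four to six weeks, transfer those with shoots to jars of hormone-free base medium with 0.5 to 1 g/L charcoal, five per jar, for another month. If a shoot has poor roots or a distorted base, cut it off and root it with 0.1 mg/L IBA and no charcoal.

Pot plants with three or four leaves by week 14 or 15, using peat and perlite under domes, and vent gradually over three to four weeks.

Count your shoots at week eight. If you are short of about 270, take single-node cuttings from the best plantlets, which usually root within a month. This is also the easier route overall if each vine need not come from a separate embryo.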